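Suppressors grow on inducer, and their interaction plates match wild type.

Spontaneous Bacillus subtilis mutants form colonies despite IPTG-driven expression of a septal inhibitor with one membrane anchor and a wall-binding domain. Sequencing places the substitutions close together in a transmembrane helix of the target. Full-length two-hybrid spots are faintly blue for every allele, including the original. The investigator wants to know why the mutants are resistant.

The clustering within one helix is the clue, since it may mark where the inhibitor's anchor docks. Damage there can end septal recruitment while faint two-hybrid colour persists. This warning rests on little evidence so far, so test it directly.

Look at the cells first. In strains carrying each substitution at the native locus, determine what proportion of independently labelled division rings contain fluorescent inhibitor. Dispersed fluorescence with intact rings signals a recruitment defect, as long as the fusion is undegraded and similarly expressed.

Then change the binding probe. Use truncations and domain swaps to look for a stable segment that localizes by itself. The anchor may do so dimly without slowing growth, and that is sufficient. Run any such segment against original and mutant targets with full-length controls, then confirm by replicated co-immunoprecipitation in Bacillus.

Measure length without IPTG last. Normal length, missing localization and diminished segment binding together support resistance by impaired recruitment. Reserve hyperactivation or tolerance as hypotheses for mutants that are short or still recruit.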